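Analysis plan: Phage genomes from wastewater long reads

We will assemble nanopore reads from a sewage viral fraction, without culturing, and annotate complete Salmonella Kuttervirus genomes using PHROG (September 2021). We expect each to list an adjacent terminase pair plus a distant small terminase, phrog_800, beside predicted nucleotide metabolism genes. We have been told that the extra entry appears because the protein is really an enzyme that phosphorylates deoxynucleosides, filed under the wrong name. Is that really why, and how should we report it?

That explanation is possible, but it is not settled. The family's profile matches deoxynucleoside kinases of known structure and its neighbors fit, yet its activity has not been established by experiment, and it could be a related kinase with a different substrate. Either would make the terminase name wrong.

Assembling from long reads does not change how names are transferred, and neither high scores nor agreement among our genomes can validate a shared label. We will therefore proceed as follows.

1. We will confirm that each genome has a small terminase beside the large one, so the packaging role is accounted for.
2. We will build an HHblits profile of the distant protein against UniRef30 and compare it with pdb70, retaining the first hit with probability over 80% and E-value under 1e-3.
3. We will inspect alignment coverage and adjoining genes, reporting an uncertain function if they disagree or only a small domain aligns.

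Where a broad kinase match and the neighbors agree, we will report "putative deoxynucleoside kinase", with the PHROG label, release and supporting evidence alongside.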